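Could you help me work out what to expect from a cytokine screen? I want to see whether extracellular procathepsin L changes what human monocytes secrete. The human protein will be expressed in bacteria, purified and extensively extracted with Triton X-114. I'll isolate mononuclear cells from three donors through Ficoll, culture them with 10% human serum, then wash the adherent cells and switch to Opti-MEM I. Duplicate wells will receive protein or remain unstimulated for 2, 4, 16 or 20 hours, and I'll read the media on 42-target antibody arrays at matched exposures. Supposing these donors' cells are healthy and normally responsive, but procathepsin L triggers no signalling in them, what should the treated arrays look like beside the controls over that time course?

Antibody arrays report what has accumulated in the medium, and adherent monocytes release some chemokines without stimulation. They also respond to endotoxin, which accompanies bacterially expressed proteins. However, each Triton X-114 extraction removes most of what remains, and washing away serum depletes the LPS-binding protein that sensitises cells to traces. After extensive extraction, a visible endotoxin response is unlikely.

The treated arrays should therefore look essentially like their donor-matched controls at all four times. Expect mostly faint or blank spots at 2 and 4 hours, with basal products such as IL-8 and MCP-1 strengthening in both groups by 16 and 20 hours. Donors may differ in baseline, but no spot should consistently change with treatment.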